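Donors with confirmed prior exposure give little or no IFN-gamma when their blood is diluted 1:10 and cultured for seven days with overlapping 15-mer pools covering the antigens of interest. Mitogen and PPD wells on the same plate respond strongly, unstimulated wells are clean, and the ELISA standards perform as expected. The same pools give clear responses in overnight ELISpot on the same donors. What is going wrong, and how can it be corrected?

Most likely the peptides do not last long enough. A 200 µL well at 1:10 holds only about 20,000 to 40,000 T cells, several times fewer than an ELISpot well, so a signal depends on sustained expansion. Blood peptidases probably degrade 15-mers too early for that, whereas PPD supplies many longer-lasting antigens plus innate stimulation. Some labs do get good seven-day peptide responses, so confirm this in your system.

For seven-day cultures, use recombinant protein at 5 µg/mL, although it mainly detects CD4 responses. Keep endotoxin below about 0.1 EU/mL in the well, and include unexposed donors and an irrelevant protein made the same way.

To keep the peptides, switch to undiluted or 1:2 heparinised blood, using 0.5 to 1 mL per condition and 1 to 2 µg/mL of each peptide, and harvest at 18 to 24 hours. Set up within four hours of collection and keep DMSO below about 0.2%, matched in the negative control.

To separate the causes, run three ELISpot-positive donors in that format alongside these seven-day variants:

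- Compare protein with the pools. Pools working only overnight while protein works at day seven points to antigen format. Adding fresh peptide on days one and three may help, but is unproven.
- Use 1 mL cultures at 1:5. Improvement points to too few responding cells, which is especially likely if ELISpot counts are below about 100 per million.
- Add anti-CD28 and anti-CD49d at 1 µg/mL each, with a matched background well. Improvement indicates limiting costimulation.

Save some supernatant for IP-10, which often reveals weak responses. If whole blood remains negative, use ELISpot, or a ten-day cultured ELISpot on PBMC if expansion capacity is what you need to measure.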